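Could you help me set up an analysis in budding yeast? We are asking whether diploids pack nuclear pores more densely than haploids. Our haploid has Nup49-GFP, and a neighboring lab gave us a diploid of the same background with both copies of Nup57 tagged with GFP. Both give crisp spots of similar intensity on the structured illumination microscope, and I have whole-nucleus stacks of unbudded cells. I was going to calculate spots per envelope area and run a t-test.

Make a diploid with both copies of Nup49 tagged with the same GFP before testing anything. At present, a ploidy effect is inseparable from a marker effect. In fission yeast, the nucleoporin chosen reproducibly shifts the count, even among similarly bright subcomplex partners. That evidence is narrow and may not carry over to budding yeast, so check it directly.

1. Image the Nup49-GFP haploid and both diploids together, in several independent experiments, keeping to G1 cells.
2. Count with one visually checked set of parameters, and divide by convex hull area, avoiding lobed nuclei.
3. Divide each Nup49-GFP diploid density by that experiment's haploid mean. These ratios answer your question. Use experiments as the replicates in your test.
4. Compare the two diploids to measure the marker offset. For confirmation, add a Nup57-GFP haploid and see whether both tags give similar diploid-to-haploid ratios.
5. Check background-subtracted fluorescence per area in unreconstructed images, since clustering can lower spot counts without pore loss.

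If you also quote absolute numbers, correct for merged spots by simulation and say which tag produced them.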